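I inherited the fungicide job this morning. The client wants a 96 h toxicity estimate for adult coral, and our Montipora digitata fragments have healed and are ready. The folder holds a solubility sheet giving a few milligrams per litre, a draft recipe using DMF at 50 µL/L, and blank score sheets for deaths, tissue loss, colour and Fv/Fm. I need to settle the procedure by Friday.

What would tell me if the carrier itself bothered the animals? Nothing on these sheets would. Those endpoints can stay quiet at about fifteen times the usual 100 µL/L cap, yet even half the cap can bring out this coral's mesenterial filaments within 96 h. I could approve a solvent control whose fragments had their digestive threads hanging out.

So I will replace the recipe with saturated seawater. I need excess fungicide stirring in glass at test temperature for at least 48 h, followed by at least an hour standing. I will take the central 80% with a glass pipette, keep clear of particles, and dilute with seawater. I must also book chemistry for fresh and aged solutions around the 48 h renewal, and quote measured means if recovery misses 80–120%.

If DMF turns out to be necessary, I will keep it uniform at roughly 6 µL/L or less. That guidance comes from a single clone, so I will check ours by scoring ejection and deep polyp retraction under the stereomicroscope. More responses with solvent than with seawater alone would mean lowering it and flagging possible confounding.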